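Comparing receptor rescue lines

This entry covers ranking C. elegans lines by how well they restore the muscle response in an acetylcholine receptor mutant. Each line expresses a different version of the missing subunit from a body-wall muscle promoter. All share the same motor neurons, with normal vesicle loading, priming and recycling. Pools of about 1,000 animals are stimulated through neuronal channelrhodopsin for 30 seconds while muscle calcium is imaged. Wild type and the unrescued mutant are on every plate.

1. Use peak amplitude. Peaks can conceal vesicle-loading or priming defects, which require prolonged stimulation and decline scoring. These lines differ only in muscle receptors, whose defects reduce the response.
2. Subtract the blue-light offset, since it is not calcium, and calculate each well's maximum ΔF/F₀.
3. Compute (line − mutant)/(wild type − mutant) from those maxima, so that zero means no rescue and one means full rescue.
4. Rank lines by their means over at least three independent replicates. Do not scale traces to their own peaks, which would discard the difference you want.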